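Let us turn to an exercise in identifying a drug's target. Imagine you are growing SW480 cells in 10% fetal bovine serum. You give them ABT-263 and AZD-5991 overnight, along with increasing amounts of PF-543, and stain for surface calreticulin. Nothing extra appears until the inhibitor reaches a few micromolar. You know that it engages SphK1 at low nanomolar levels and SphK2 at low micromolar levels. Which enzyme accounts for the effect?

Many of you will say SphK2, but you cannot tell yet. Think about what these enzymes make. Their product is sphingosine-1-phosphate, or S1P, and you poured some into the dish with the serum. It can activate surface receptors and enter cells. You could shut SphK1 down completely, and the cells might hardly notice.

So build the experiment around delipidated serum from the beginning. Let the cells attach in complete medium for 24 hours, rinse them, and treat in 5% delipidated serum. Run a sister plate in 5% ordinary serum. Titrate PF-543 with and without the mimetics for 20 to 24 hours. Lipid removal may sensitize cells, so start around 0.25 µM ABT-263 and 0.125 µM AZD-5991 and adjust to stay submaximal.

Now, for each plate, divide the combination signal by the signal from mimetics alone. Look first at 100 nM. Enhancement there in delipidated serum argues that blocking SphK1 is enough under those conditions. If you still need micromolar drug, with SphK1 inhibition confirmed, you may suspect SphK2 or another target.

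I should add that the support comes from one cell line, and delipidation removes more than S1P. Test the explanation by restoring albumin-bound S1P and seeing whether the nanomolar effect disappears.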